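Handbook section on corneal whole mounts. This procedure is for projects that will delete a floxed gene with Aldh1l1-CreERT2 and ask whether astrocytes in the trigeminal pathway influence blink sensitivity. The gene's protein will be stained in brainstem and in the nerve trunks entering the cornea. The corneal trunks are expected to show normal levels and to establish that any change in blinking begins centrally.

Staining in a nerve trunk is the sum of protein in glia, axons and any adjacent vessels. An astrocyte driver may reach part of that sum: Aldh1l1-CreERT2 can lower Cav2 in nerves of tumor-bearing tongue, probably by recombining in Schwann cells. Corneal trunks therefore need checking before anyone calls them normal.

1. Give Cre-negative floxed littermates matching tamoxifen, because they provide a reference that Cre cannot alter.

2. Co-stain uninjured corneas for the protein, Schwann cells and axons, because surviving axonal signal can mask glial loss.

3. Outline trunks from the marker channels so that depleted ones still count. Compare background-subtracted glial intensity using one mean per mouse, since the animal is the replicate.

4. Regard Schwann cells as targeted when loss is confined to them. Unchanged staining or an accompanying axonal drop is ambiguous, so confirm brain induction and score a Cre reporter in SOX10-positive cells.

5. Ascribe altered blinking to Aldh1l1-expressing cells collectively, since ganglionic glia could also contribute. Try a local brainstem manipulation before claiming a central origin.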